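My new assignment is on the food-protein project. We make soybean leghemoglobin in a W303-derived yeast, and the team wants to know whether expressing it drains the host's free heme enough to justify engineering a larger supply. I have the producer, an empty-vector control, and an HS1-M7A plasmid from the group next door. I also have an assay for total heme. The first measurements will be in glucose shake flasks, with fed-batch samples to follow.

A drain is a decrease, so my control must start with a sensor that has something to lose. The borrowed M7A probably will not. Its well-known mid-range baseline depends on the faulty HAP1 of S288C strains, whereas our host should have an intact copy, which I will confirm. With Hap1 working, a healthy cell may fill only a few percent of M7A.

I could go wrong in two ways. Identical readings might persuade me that leghemoglobin draws nothing down, or the low readings might persuade me that even the control is starved of heme. Neither would follow.

I will request HS1, which should be around 70% bound in this background. For both sensors in both strains, I will take R_empty after heme depletion and R_full after permeabilizing and saturating with hemin. Occupancy is then (R − R_empty)/(R_full − R_empty), using eGFP/mKATE2 as R.

My preference for HS1 is only an inference from scant baseline data, so I will compare each sensor's headroom with flask-to-flask noise in the control, and do that again under fed-batch conditions. Total heme stays a separate measurement, since it counts heme held by leghemoglobin and could rise while the free pool shrinks.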